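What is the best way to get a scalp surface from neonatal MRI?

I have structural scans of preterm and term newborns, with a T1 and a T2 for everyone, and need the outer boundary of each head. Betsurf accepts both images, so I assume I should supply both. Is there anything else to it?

Supplying both can nearly double the average error, in preterm and term babies alike. Begin with a simple T1 threshold instead. Pick the cutoff that maximises w0 × w1 × (m0 − m1)², where the w values are voxel fractions below and above it and the m values are their mean intensities. Fill in three planes and extract the edge. This typically rivals T1-only Betsurf on average, with far milder worst misses. Evidence is sparse, so check both against manual outlines, comparing 95th percentiles and maxima. Add T2 only if it measurably helps.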